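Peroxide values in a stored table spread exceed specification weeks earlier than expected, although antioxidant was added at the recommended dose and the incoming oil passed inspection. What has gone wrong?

My best bet is trace iron or copper, which can overwhelm a normal antioxidant dose. Metals enter through water, salt, other ingredients or worn equipment, so the oil inspection would miss them. The fix is to remove the source and add a chelator, such as 75 mg/kg calcium disodium EDTA where permitted. Citric acid is a weaker alternative.

The oil may also have had less life left than it seemed, since a low peroxide value can hide earlier oxidation, and hot holding does further damage. Compare its anisidine value and induction time with a good lot, then shorten holding and exclude air.

Otherwise, suspect light or oxygen getting through the pack, warm storage, or the antioxidant itself. Extra tocopherols do little in oils already rich in them and can promote oxidation, so try rosemary extract or ascorbyl palmitate before raising the dose.

Start by retesting with fresh reagents, sampling the surface and core separately. A worse surface points to packaging, calling for a better seal or light barrier. If both are high, check the storage records and send good and bad batches for metals analysis. Then confirm with small batches containing a chelator, fresh oil or a different antioxidant, tested weekly at 25 °C against your current recipe. Hold the affected stock meanwhile, because more antioxidant won't reverse oxidation.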